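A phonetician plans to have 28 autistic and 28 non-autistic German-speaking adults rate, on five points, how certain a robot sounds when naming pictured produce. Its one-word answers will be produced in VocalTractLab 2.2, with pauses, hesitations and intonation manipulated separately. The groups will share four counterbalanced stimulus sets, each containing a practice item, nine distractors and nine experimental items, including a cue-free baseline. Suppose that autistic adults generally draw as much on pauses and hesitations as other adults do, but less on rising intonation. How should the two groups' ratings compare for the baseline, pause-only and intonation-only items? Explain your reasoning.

Because the cues are manipulated separately, each can be compared with the same cue-free voice. As rough illustrations, with five meaning certain, baseline might sit near 4.5 and an effective single cue might lower it by one to 1.5 points.

One concern is that the synthetic voice could sound less natural or intelligible to one group. A general reaction would shift baseline too and largely subtract out. To erase or mimic an intonation difference, it would need to move the rising items selectively by roughly half a point or more. That seems unlikely with familiar words, supporting pictures and a voice that suits a robot.

The scale could also run out of room. However, baseline ratings near the top are free to fall, and single cues should land near the middle. Saturation mainly threatens items with combined cues.

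You should therefore expect both groups to rate baseline items as similarly certain and pause-only items as similarly less certain, perhaps around 3.3. On intonation-only items, autistic adults should rate the robot as more certain than non-autistic adults do, perhaps 4 versus 3, because the only cue available is the one they weight less.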